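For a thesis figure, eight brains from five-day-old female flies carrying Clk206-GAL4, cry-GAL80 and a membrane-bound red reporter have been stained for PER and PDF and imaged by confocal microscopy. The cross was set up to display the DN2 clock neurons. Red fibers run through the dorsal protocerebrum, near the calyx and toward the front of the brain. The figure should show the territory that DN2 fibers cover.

A cell makes reporter whenever its GAL80 insufficiently represses its GAL4. Expressing CRY does not guarantee enough GAL80, so whole groups can escape, here s-LNvs and DN1as. It follows that:

Visible fibers = DN2 fibers + fibers of every unsilenced group.

To solve for DN2 fibers, keep every parent-driver cell type as a candidate until counterstaining shows it unlabeled. Identify each brain's red somata, then set aside the PDF-positive s-LNv tract and the known DN1a arbor. Leave inseparable overlaps unassigned. Because the remainder is only inferred, confirm it, especially its endpoints, with independent, cleaner drivers.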